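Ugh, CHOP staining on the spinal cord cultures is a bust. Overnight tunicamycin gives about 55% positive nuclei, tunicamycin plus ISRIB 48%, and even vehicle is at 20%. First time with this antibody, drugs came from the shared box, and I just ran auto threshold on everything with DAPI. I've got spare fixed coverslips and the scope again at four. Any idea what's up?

My first suspect is the scoring. Auto threshold picks a new cutoff for each image, so it can split plain background into positives and negatives, inflating vehicle and flattening real differences. Percent positive also misses partial suppression, since a nucleus that dims by half may still count. Your experiment may be salvageable.

Before four, reanalyze the raw images, provided the exposures matched. Use DAPI only to outline nuclei, exclude condensed or fragmented ones, and measure background-subtracted CHOP intensity in each. Plot the distributions and, if you need percentages, apply one cutoff throughout, such as the 99th percentile of vehicle. Look at the vehicle positives first, though. Haze or cytoplasmic signal suggests antibody background, whereas bright, crisp nuclei suggest real culture stress.

If you have about two hours, stain a spare coverslip with secondary only and DAPI. At the scope, set exposure on tunicamycin just below saturation, keep it fixed, and pick fields using DAPI. A bright secondary-only control means secondary background or autofluorescence, but a clean one doesn't validate the primary. For that, titrate it tonight on vehicle and tunicamycin spares, using your current dilution and two and four times more dilute. Add NeuN or MAP2, since neurons and glia may respond differently. If the conditions never separate cleanly, try a knockout-validated antibody.

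If tunicamycin separates well but ISRIB still does little, the treatment is the next suspect. ISRIB loses effect under strong stress, and overnight CHOP also has input from ATF6. Next time, try 0.1, 0.5 and 2 µg/mL tunicamycin for six to eight hours, with and without 200 nM ISRIB, and stain ATF4 too. Include 1 µM GSK2606414 as a positive control for suppression. In cortical neurons, ISRIB can leave ATF4 and CHOP high while partly restoring translation. That may not hold in spinal cultures, but if your neurons stay bright, check puromycin incorporation before calling the drug inactive.

The shared tunicamycin is evidently doing something, but the ISRIB is unproven and precipitates easily, so make your own aliquots for that run. For now, I wouldn't read anything into 55% versus 48%.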